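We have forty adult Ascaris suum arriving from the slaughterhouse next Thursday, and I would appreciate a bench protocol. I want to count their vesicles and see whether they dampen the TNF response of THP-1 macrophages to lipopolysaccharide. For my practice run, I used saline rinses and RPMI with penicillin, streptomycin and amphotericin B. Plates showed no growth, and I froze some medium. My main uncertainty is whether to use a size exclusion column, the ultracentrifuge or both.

Add ciprofloxacin to the washes and the entire culture, and test every daily harvest for mycoplasma. These bacteria can accompany intestinal worms, have no wall for penicillin to attack and often tolerate streptomycin. Routine plates and endotoxin assays miss them. They can then pass 0.22 µm filters, raise your counts and activate THP-1 cells through TLR2.

1. Make up 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. At 37 °C, wash the worms four times for 15 minutes and three times for an hour, replacing the solution each time.
2. Transfer them to serum-free RPMI with 5 µg/mL ciprofloxacin, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.625 µg/mL amphotericin B. Replace this complete medium daily. Do not assume gentamicin is a substitute.
3. Keep each harvest separate until it passes both agar plating and a mycoplasma PCR or luminescence assay. Run PCR on your frozen practice medium too, since its status is unknown.
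4. Finish by day three, or earlier if movement weakens. Confirm that different days give similar vesicle activity before routinely combining them.
5. Use whichever separation is convenient. Yield and activity should be broadly alike, and using both improves purity only modestly. Neither reliably removes mycoplasma. Report particles, because up to about half may not be vesicles.
6. Measure endotoxin in the final stock and multiply by the fraction of well volume added. For example, 10 µL of a 6 EU/mL stock in a final 200 µL gives 0.3 EU/mL.
7. Include wells with vesicles alone, vesicle-depleted fractions and processed worm-free medium.

Support for ciprofloxacin comes from a single laboratory, and its effects on vesicles are unsettled. You can check by keeping a few worms without it and comparing mycoplasma status, motility and TNF suppression.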